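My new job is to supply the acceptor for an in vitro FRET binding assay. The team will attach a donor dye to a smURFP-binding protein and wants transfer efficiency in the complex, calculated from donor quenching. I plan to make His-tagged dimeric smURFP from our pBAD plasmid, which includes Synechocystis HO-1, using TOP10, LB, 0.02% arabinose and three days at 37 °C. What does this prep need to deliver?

First I should test 0.002% arabinose beside my planned dose. Even with HO-1, strong induction can put biliverdin on only a fifth or so of the chains, while a tenth of the inducer can get it onto roughly nine tenths. A donor bound to an empty dimer has nothing to transfer to, so the team would underestimate efficiency however pure my protein looked.

I can't lean hard on such lightly tested numbers. I'll purify two small cultures and compare A642/A280 for loading, and I'll see how much yield I give up.

This assay also needs nearly every site occupied. That means shaking the gently induced protein at 40 µM with 400 µM biliverdin, in PBS and 10% fetal bovine serum, for 24 hours at 37 °C. Another nickel column will clear the free pigment, and intact-protein LC-MS will tell me the real occupancy.

If the lower dose gives a better ratio and enough material, I'll scale it up, do the incubation, and hand over the protein with its loaded fraction written on the tube.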